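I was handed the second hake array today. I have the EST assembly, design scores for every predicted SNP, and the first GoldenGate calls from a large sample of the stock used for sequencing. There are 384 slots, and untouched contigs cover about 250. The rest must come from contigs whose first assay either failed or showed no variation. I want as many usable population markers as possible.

What does each earlier result tell me about a second site? Failure probably means something obstructed an oligo, and I can move away from that. No variation makes me doubt the reads, which the next prediction may share. I will therefore pool failed contigs with untouched ones, avoid the old oligo positions, and leave monomorphic contigs until last, even those scoring well. I'll pencil in our previous yield for the pool and two-thirds of it for the leftovers. That estimate has little evidence behind it, so I'll tally markers per assay by contig history afterwards.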